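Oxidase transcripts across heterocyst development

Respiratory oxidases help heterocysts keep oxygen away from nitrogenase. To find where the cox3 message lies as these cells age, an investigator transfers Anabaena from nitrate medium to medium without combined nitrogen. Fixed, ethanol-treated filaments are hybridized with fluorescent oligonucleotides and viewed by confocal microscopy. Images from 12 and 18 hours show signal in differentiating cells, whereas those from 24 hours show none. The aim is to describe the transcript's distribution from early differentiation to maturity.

Most people would end the series there, concluding either that expression has ceased or that finished heterocysts are sealed for good. Neither follows. Labeling that is dependable up to about 20 hours can vanish near 24 and reappear in mature cells by about 48. The likely reason is an envelope that is tightest when new.

1. Schedule harvests on both sides of the blank: at 8–20 hours, near 24 and, above all, near 48. Try intervening times too, as the start of recovery is not established.
2. Cover the transcript with 40–48 TAMRA-labeled 20-nucleotide probes. Abundant messages of 1,000 bases or more are the best targets.
3. Fix with formaldehyde. Hold the filaments in 70% ethanol for one hour at room temperature, then 3–5 hours at 4°C, then a final hour at room temperature.
4. Illuminate at 561 nm. Record probe emission at 565–580 nm, pigment emission at 660–700 nm, and a brightfield image.
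5. Assign stages without consulting the probe signal. Reduced pigment marks a proheterocyst, and a thick envelope in addition marks maturity. Never call a late cell young merely because it labels. Tabulate the fraction labeled by stage and time, then compare transcript positions.
6. For vegetative cells, compute corrected signal = probe − k × pigment, where k is probe divided by pigment in unprobed vegetative cells. That ratio changes unpredictably in heterocysts, so judge them semiquantitatively against unprobed heterocysts at the same stage.
7. Establish specificity with a deletion of the probed region. An insertion downstream can still give full signal.
8. Before attributing any dark sample to lower expression, test probe entry using ribosomal RNA as the target, and assay the message separately, for example by RT-qPCR.

The evidence for this window is limited to one strain and protocol, and permeability has not been measured directly. Cells that recover may be only an older subset. Locate the window afresh whenever the strain, growth conditions or permeabilization changes.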